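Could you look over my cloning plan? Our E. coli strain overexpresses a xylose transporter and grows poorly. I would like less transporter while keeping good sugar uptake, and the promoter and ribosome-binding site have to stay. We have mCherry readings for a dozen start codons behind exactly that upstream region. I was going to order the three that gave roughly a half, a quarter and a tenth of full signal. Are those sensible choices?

Picking codons from mCherry readings assumes that their strengths carry over, but a different coding sequence can shift them severalfold and reorder them, even behind identical upstream DNA. Your "quarter" could be nearly full strength or silent.

Order a primer with N, an equal mix of all four bases, at each of the transporter's three start positions. Screen about 100 colonies for growth and xylose uptake against the parent. If any three of the 64 codons would serve, you have a 99% chance of catching one. Sequence, rebuild and retest the best, however unusual their starts.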